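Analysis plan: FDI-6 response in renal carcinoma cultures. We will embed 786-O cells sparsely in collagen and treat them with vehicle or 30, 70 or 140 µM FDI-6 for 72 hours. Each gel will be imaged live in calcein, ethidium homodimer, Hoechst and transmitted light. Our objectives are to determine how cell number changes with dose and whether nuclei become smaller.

The counting unit will be the cell body, segmented from calcein without nuclear seeds and supplemented by ethidium-positive cells. High-dose FDI-6 may abolish nuclear staining in about half the cells without making them ethidium-positive, so nuclear counts could exaggerate loss. Independently segmented DNA will classify each body's nucleus as intact, fragmented or undetectable. For each gel, nuclear size will appear alongside total cells and the fragmented and undetectable fractions. Because prior evidence is narrow, blinded manual counts will verify every dose, and lamin staining will check apparently missing nuclei.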